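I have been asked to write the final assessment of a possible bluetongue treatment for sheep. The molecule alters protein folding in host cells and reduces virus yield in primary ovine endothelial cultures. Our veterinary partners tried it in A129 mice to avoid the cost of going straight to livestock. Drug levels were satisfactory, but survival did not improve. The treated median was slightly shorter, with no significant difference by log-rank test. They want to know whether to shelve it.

What changed between the cultures and the animals? The species did, but A129 mice also lack the type I interferon receptor. Nothing about a protein-folding mechanism guarantees independence from interferon. If the molecule relies on it, shelving the project now could discard something that works in a normal sheep. The shorter median does not establish harm, although real toxicity or significantly worse disease would count against it.

The deciding experiment is a side-by-side test in bone marrow macrophages from A129 and wild-type mice. I'll request wild-type animals of the same 129 background. Both sets of cells get identical infection conditions and either vehicle or concentrations that leave viability intact. Then I'll measure viral RNA and titrate infectious virus.

Raw titers could mislead me because baseline growth may differ. I'll work out log10(vehicle titer / treated titer) separately for each genotype and fit log titer against genotype, treatment and their interaction. The interaction tells me whether the drug effect differs. I also need enough replication in untreated wild-type cells to see a drop.

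If the drug works in both, I can put more trust in the mouse failure. If it works in neither, its activity may be particular to cells such as ovine endothelium. If it works only in wild-type cells, the mice have left our question unanswered, and I'll confirm the reason with a receptor-blocking antibody.

In that event, further efficacy work belongs in interferon-competent sheep cells. Success against a different virus in normal mice would not prove anything about bluetongue. I'd also check the proposed mechanism by relieving ER stress with 4-phenylbutyrate, including that agent alone because its own protection could mask reversal.

Interferon dependence is only a hypothesis here, with little precedent to lean on. My assessment will defer the decision and request the macrophage work. Nothing yet supports treating sheep.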